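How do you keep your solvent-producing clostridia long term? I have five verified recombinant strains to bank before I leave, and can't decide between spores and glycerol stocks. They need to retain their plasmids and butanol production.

I would bank both, with glycerol stocks as the primary stock for recombinant strains and spores as a backup. Spores last longest and help guard against degeneration, but engineered strains may sporulate poorly or lose their plasmids along the way.

1. Grow each strain anaerobically with selection, as few passages from the verified culture as possible. Harvest in mid-exponential phase, before acids build up.
2. Add sterile, anoxic glycerol to 15 to 20% and freeze at −80°C in well-sealed vials. Make about ten per strain, split between two freezers and between master and working stocks.
3. For strains that sporulate, harvest from selective medium once microscopy shows mature spores, wash them and store in sterile water at 4°C, with some frozen. Revive with your species' usual heat shock, often 80°C for ten minutes, then plate on selection. Never heat shock the vegetative stocks.
4. Before leaving, revive one vial of each stock type per strain, confirm the plasmid by PCR and measure butanol. For C. acetobutylicum ATCC 824, also check pSOL1, since losing it abolishes solvent production even if your plasmid remains.

Leave purified plasmids, their E. coli hosts and the parent strain too, so that anything can be rebuilt, along with a sheet giving media, antibiotics and expected titres.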